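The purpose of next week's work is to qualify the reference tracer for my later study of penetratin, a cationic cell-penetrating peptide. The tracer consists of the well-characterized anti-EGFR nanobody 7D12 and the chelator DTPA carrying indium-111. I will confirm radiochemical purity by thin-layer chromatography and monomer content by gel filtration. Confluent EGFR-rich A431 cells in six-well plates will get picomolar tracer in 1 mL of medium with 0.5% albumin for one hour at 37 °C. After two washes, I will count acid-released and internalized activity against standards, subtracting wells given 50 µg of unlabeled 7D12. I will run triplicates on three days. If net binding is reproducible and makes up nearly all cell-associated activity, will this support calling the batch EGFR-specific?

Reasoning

The gamma counter will report indium-111 in acid washes and cell lysates, whatever it happens to be attached to. To call those counts EGFR binding, we need the indium to be on intact nanobody and the unlabeled competitor to remove only receptor binding. Free indium or aggregates could associate with cells, but the two chromatography checks address those, and unlabeled 7D12 would not displace free indium anyway. Such uptake would lower the net fraction rather than create a false pass.

That puts most of the weight on the blocked wells. At roughly 15 kDa, 50 µg of nanobody in 1 mL is about 3 µM. A431 cells carry around two million receptors each, so one or two million cells contribute about 3 to 7 nM receptor. The competitor therefore exceeds the receptors several hundredfold and sits well above its nanomolar dissociation constant, giving a nearly complete block. So many receptors could capture an appreciable share of the picomolar tracer, which would matter for an affinity measurement, but depletion does not change what the tracer binds.

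Could the competitor instead be displacing tracer from plastic or other sticky surfaces? The medium already holds 5 mg of albumin per well, so the block adds only 1% more protein, and confluent cells cover the well floor. General adsorption should be similar in both sets of wells. Penetratin could bring charge-driven sticking, but it is absent from this tracer.

Finally, competition with the same nanobody strictly shows saturable binding without naming the receptor. Here, however, 7D12 has an established target and the cells are rich in it. Any new stickiness caused by DTPA conjugation is unlikely to be blocked by the unmodified protein, so we would see it as background.

Yes, reproducible net binding that accounts for nearly all cell-associated activity across three days will support calling this batch EGFR-specific. We can be confident in that reading and should go ahead as planned.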